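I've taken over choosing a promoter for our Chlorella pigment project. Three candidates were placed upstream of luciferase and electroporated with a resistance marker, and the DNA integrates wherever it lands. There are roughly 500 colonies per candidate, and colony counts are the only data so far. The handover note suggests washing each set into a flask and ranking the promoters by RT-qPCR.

What stands out is that these colonies have only proved they are resistant. In Chlamydomonas, anywhere from under 5% to about 80% of such colonies express. When few do, pooled RNA can miss differences that luciferase detects.

If signal is f × m + b, with f the fraction expressing, m their mean level and b background, a small f pushes my ratios toward one. Washing in more colonies won't raise f. That explanation is untested, labs' results are mixed, and Chlorella may differ, so I need to check here.

I'll assay about 160 random clones per promoter, subtract parental luminescence and divide by chlorophyll fluorescence. If most express in all three sets, the handover plan can stand. If few do, I'll expand and retest the best five of each, then extract them separately to see their spread. DNase-treated RNA will give me 2^(−ΔΔCq) against a reference gene and one promoter, provided it clears parental and no-reverse-transcriptase controls and tracks activity.

I'll label that a ranking of top expressers, with positive fractions and unselected pool luminescence beside it.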